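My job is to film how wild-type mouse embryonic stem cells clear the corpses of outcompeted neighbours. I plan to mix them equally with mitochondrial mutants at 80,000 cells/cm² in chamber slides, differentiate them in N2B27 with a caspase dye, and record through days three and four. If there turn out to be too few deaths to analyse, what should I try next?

My instinct would be to add cells, but that raises consumption without raising supply. When a supporting nutrient is limiting, output drops and the cells get the blame. A Corynebacterium mutant that makes little acid can look hopeless in a fermentor until urea is added, possibly because acid-triggered ammonia dosing leaves it short of nitrogen.

My output is dying cells, and it too depends on a nutrient. Elimination requires extracellular proline, which shuts down the ATF4 stress response on which the mutants survive. Dense cultures probably run out, so adding cells could give me even fewer events, and I might abandon a usable line.

I can't copy the fermentor fix by supplementing freely. An extra 0.5 mM proline triggers apoptosis even in wild-type monocultures, so I'd be filming the wrong kind of death.

I'll try fewer cells first: 40,000, 20,000 and 10,000/cm², with daily changes of a fixed volume at 0.2 mM proline. Not every lab finds stronger elimination in sparse cultures, so I'll check against my original density and matched monocultures. I'll keep the density where mutants suffer most in company while staying healthy alone, and gain events by filming more fields.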